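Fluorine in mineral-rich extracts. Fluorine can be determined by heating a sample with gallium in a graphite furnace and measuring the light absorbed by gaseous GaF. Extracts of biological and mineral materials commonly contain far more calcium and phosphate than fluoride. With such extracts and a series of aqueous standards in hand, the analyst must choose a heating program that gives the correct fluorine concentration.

Use only enough heat to form GaF efficiently. Scan vaporization across 1000–1600 °C for both standards and extracts, and select a setting just beyond the maximum response, ordinarily 1300 °C. Although stronger heating promises better release from refractory salts, it promotes interference. Calcium tolerated at 1300 °C may remove about one fifth of the response at 1600 °C, probably as CaF, and positive error from phosphate overlap increases. Aqueous calibration compensates for neither. These magnitudes have limited support, so verify recovery with and without the expected interferents.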